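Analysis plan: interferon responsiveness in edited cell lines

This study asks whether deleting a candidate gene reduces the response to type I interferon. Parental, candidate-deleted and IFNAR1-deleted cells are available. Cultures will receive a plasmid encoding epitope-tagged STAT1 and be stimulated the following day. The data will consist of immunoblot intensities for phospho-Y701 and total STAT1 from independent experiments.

Stimulated bands alone will not establish responsiveness, because overexpressed STAT1 can be phosphorylated independently of the receptor and conceal a defect. Since evidence for this is sparse and systems differ, a pilot will test every genotype with and without interferon, including untransfected and empty-vector cultures. The endpoint will be the treated phospho/total ratio divided by the untreated ratio. We will accept a plasmid dose only if parental induction clearly exceeds one and IFNAR1-deleted cells show little signal and no induction. Otherwise, conclusions will come from endogenous STAT1 in untransfected cultures.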